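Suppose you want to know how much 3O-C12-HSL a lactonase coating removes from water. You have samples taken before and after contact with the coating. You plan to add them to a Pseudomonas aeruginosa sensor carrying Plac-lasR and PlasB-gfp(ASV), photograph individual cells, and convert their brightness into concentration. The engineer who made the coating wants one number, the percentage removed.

The usual design deletes lasI and lasR, reads early and calls 1 µM the maximum, and each choice can spoil that percentage. In this organism, Plac-lasR may give no detectable receptor activity, so darkness could pass for complete removal. Keep chromosomal lasR in a ΔlasI host unless you have proved that the plasmid replaces it.

Next, think about time. Despite its tag, the GFP may have a half-life of around six hours. It takes hours to build up, and cells that have already lit up take even longer to go dark. Give every sample fresh, uninduced cells, and follow samples and standards together for six hours or more.

Now calibrate. Run solvent and log-spaced standards from about 1 nM to at least 10 µM, because 1 µM may fall short of saturation. Confirm the plateau, add standards around the midpoint, and dilute your samples into that region. After correcting for dilution, removal is 100 × (1 − concentration after/concentration before).

Laboratories disagree on these behaviours, so check induction and decay in your own strain first.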